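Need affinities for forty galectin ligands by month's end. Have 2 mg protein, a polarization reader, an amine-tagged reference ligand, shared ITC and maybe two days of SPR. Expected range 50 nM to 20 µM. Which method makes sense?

Use competition fluorescence polarization, which should cover that range with protein to spare. Couple your reference ligand to fluorescein NHS ester and purify away free dye.

Titrate galectin against 10 to 20 nM tracer, then choose a protein concentration near its Kd. Run twelve threefold dilutions from 500 µM in duplicate, using 20 µL in black 384-well plates with matched DMSO and a lactose control. At 1 µM, a 30 kDa galectin costs about 0.6 mg overall.

Fit an exact competition model, since Cheng-Prusoff misleads here. A micromolar tracer may not resolve your tightest ligands, so confirm two or three by ITC. Keep SPR as the fallback if the tracer gives a poor window.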